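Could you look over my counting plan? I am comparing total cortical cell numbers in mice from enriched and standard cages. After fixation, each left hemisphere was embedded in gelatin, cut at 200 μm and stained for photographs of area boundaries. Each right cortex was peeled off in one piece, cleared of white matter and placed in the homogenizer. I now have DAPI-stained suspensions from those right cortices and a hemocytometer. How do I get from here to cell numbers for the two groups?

You can use the ordinary calculation of concentration times volume. Counts need a recovery correction when the counted tissue has been sectioned and dissected into many small pieces, which can leave the sum well below the intact total. Your sections were used only for photographs. The cortices you are counting went into the homogenizer whole, so that source of loss is absent, and a sectioning factor would inflate your results.

1. Confirm that each suspension is fully dissociated, with intact nuclei and no tissue fragments. Clumps make sampling unreliable.

2. Record the final volume of each suspension, including any rinses of the pestle and tube that you added to it.

3. Have a colleague code the tubes so that you count without knowing the housing group.

4. Mix immediately before sampling, since nuclei settle. Load at least four separate aliquots and count a fixed chamber volume under fluorescence, using one consistent rule for nuclei touching grid lines. Dilute a measured portion if the field is crowded.

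5. Compare the aliquots. If their coefficient of variation exceeds roughly 10-15%, mix again and count more nuclei.

6. Calculate total nuclei = (mean count / chamber volume counted in ml) × dilution factor × suspension volume in ml. In a standard chamber 0.1 mm deep, a square measuring 1 mm on each side holds 0.0001 ml, so the mean count per square times 10,000 gives nuclei per ml of the loaded sample.

7. Take one total per mouse into the analysis, because aliquots are repeat measurements of the same animal. Report group means, their spread and the difference with a confidence interval, accounting for shared cages.

8. Describe the values as cells per right cortex, and state your outer boundaries and the removal of white matter. If you check them against independent counts, choose ones that define cortex the same way.

Those totals are ready to report as measured.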